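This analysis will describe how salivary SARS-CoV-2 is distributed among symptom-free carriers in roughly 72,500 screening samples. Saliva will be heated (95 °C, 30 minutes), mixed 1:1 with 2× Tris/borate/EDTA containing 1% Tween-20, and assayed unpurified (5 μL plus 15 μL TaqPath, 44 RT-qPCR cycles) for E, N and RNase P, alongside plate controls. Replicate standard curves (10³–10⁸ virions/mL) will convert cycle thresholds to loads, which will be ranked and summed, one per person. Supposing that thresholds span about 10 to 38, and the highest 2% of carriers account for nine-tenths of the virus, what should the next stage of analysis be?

The total rests on the lowest cycle thresholds, so their conversion deserves attention first. Each reaction receives 2.5 μL of saliva, making 10³ virions/mL about 2.5 copies, with a threshold near 37 or 38. The top standard should then cross near cycle 21, and a threshold of 10 implies roughly 2 × 10¹¹ per mL, or 5 × 10⁸ copies per reaction. The dominant samples therefore lie up to three orders of magnitude beyond the standards.

Extrapolation would mislead if reagents ran short before the signal crossed threshold. However, a few hundred nanomolar primer in 20 μL supplies several trillion molecules, thousands of times that input. Threshold is also reached at about the same amount of product whatever the starting load, so depletion mainly affects the later plateau. Any saturation of reverse transcription would understate the highest loads, making the true distribution still more concentrated.

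Slope error is more plausible, but small. Amplification of 1.95-fold rather than twofold per cycle gives about a 30% error over eleven extrapolated cycles. By comparison, even a twofold overestimate confined to the top group would only lower its share from 90% to 82%, and a ninefold error would be needed to reach half. Agreement between E and N, inspection of baseline settings for early curves and dilution of a few top samples would provide adequate confirmation.

The concentration of virus in a small minority can therefore be accepted, and the next stage is to characterise that minority. This means plotting cumulative viral share against carrier rank, showing its sensitivity to the top few individuals, comparing the distribution with saliva loads in symptomatic patients, and estimating the fraction above plausible infectiousness thresholds. The result describes viral RNA at the moment of sampling, so linking it to transmission would require culture or contact data.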